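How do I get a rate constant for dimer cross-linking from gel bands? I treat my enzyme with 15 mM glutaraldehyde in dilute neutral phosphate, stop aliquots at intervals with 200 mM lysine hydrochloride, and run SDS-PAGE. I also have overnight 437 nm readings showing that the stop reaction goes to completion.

Before fitting, check that your aliquots stop when you think they do. Overnight color cannot show speed, and concentrated lysine hydrochloride brings salt that may slow quenching, letting extra dimer form. Follow protein-free mixtures containing 20–200 mM at 437 nm every five minutes at constant pH. Include 50 mM plus 150 mM NaCl to test for salt. Divide by the common high-dose 24-hour absorbance and use the fastest dose, possibly around 50 mM. Color is only a proxy, so measure the remaining delay with an aldehyde assay, then repeat your time course.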